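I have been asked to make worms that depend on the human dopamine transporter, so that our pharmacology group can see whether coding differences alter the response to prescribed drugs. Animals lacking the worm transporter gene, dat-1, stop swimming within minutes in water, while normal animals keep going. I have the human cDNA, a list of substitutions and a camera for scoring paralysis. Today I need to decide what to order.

My instinct is to change only the reading frame and keep the dat-1 promoter and 3′ UTR. But an allele like that can be inserted perfectly, make full-length message and still act like a deletion, although the human protein is capable of the job. I could end up abandoning a usable transporter.

So I will start from the arrangement that lets PTEN stand in for daft-18's worm protein, DAF-18. Mine will run from the dat-1 promoter through GFP::T2A, the in-frame human sequence with its stop codon, and the unc-54 3′ UTR, followed by a loxP-flanked cassette with neomycin resistance and pharyngeal GFP. I am taking all of it, because the contribution of each piece is unknown. More protein is only a plausible explanation, and one gene is a slender precedent.

I will cut just past the start codon and use arms of about 500 bp on either side of the worm reading frame. The cassette stays, since expression begins on integration and green pharynxes help with crosses. The same guide and arms, without the human gene, will give me my null.

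Before ordering variants, I will swim the reference humanized strain, wild type and null on one day, treating separate plates as replicates. Partial recovery will do, provided its distance from the null is well beyond the scatter between plates.

If nothing recovers, clean sequencing and an RT-PCR band will not tell me that expression is sufficient. I will overexpress the cDNA in dopamine neurons from an extrachromosomal array. Rescue there would send me back to the expression design.

Once the reference works, every substitution goes into that identical construct and is compared with it. A known transport-dead version should resemble the null.

Two things would change this plan. Essential regulation through the dat-1 3′ UTR would rule out the layout, and incompatibility with worm partners would mean editing conserved residues in dat-1 itself.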